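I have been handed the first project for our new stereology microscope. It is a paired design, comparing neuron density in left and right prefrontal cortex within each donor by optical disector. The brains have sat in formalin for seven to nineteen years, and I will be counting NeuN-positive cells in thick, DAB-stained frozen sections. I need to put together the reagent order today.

First I must prove the antibody on our oldest brain, because unbiased sampling cannot count unstained neurons. I'll try mouse ab104224 at 1:5,000, which can tolerate twenty years of formalin. Rabbit ab177487, though also monoclonal, works at one year and tends to fail by five. Experience elsewhere is mixed, so I'll verify labeling across all layers and through the section depth, with adjacent Nissl sections confirming that neurons are present. Pairing balances fixation, but comparisons between donors would need matching, since NeuN, Iba1 and Nissl fade while GFAP can climb.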